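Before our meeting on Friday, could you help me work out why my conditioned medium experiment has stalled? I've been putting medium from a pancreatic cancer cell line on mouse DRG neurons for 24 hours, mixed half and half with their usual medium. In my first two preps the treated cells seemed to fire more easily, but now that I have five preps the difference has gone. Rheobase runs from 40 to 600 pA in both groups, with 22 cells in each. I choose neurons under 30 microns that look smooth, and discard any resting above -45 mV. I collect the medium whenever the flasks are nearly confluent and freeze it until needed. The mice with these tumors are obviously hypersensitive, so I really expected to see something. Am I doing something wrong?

You aren't obviously doing anything wrong. My best bet is that cell variability is swamping any effect. With a fifteenfold rheobase range and four or five cells per group per prep, an early difference can easily appear by chance and vanish. I'd consider these causes, in order.

1. You are mixing neuron types. A 30 micron cutoff includes most mouse DRG neurons, and only some may respond. Narrow it to under 25 microns and classify cells with live IB4 labeling or a reporter. Retrograde labeling from the pancreas is better still, since few neurons innervate it. Meanwhile, use roughly T9 to T13 ganglia.

2. The medium varies. Seed a fixed cell number, condition for 24 to 48 hours without serum, then spin, filter, pool and store single-use aliquots at -80°C. Controls need the same base medium incubated without cells. Minimize added NGF, which can sensitize both groups.

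3. Your selection removes responders. Sensitized neurons may rest above -45 mV, so exclude on seal, access and stability instead, and choose cells blind.

4. Rheobase misses the change. Add a minute of spontaneous activity, a ramp, and one-second steps up to three times rheobase.

Before Friday, plot rheobase by prep and against capacitance, count exclusions in each group, and check which medium batches the first two preps received. More exclusions among treated cells would implicate the cutoff, while an effect that follows batch or storage time would implicate the medium.

At the meeting, I'd propose one pooled batch tested on one defined population, with sample size based on your observed variability and prep included in the analysis. Include a positive control, such as acute 1 micromolar PGE2, to show that you can detect sensitization.

If that works and the medium still does nothing, try coculture or neurons from tumor-bearing mice. Their hypersensitivity may require nerve invasion, immune cells or spinal changes, so a negative medium result wouldn't contradict the behavior.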